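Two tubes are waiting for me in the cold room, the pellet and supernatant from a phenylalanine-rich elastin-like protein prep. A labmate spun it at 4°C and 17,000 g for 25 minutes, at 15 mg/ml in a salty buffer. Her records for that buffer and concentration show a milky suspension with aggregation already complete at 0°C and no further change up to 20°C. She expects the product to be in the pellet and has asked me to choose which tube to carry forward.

Before agreeing, I should recall when a low transition temperature gives the wrong impression. That happens when an ELP is only starting to aggregate at the temperature of the centrifuge. Much of it then stays in the liquid, and trimming the run to a couple of minutes preserves more. Writing off the supernatant would be a costly mistake in that situation.

Her sample, however, had finished aggregating below the temperature at which she spun it. It entered the rotor fully aggregated, so the straightforward reading holds and the bulk of the product should be at the bottom. Repeating the run for less time is unlikely to keep a useful amount suspended, and I see no reason to spend material on a series of spin times.

I will carry the pellet forward, remembering that it also contains any insoluble contaminants and will need redissolving before further cleanup. As usual, I will load equivalent portions of the two fractions on a gel and hold on to the supernatant until the bands confirm where the ELP went.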